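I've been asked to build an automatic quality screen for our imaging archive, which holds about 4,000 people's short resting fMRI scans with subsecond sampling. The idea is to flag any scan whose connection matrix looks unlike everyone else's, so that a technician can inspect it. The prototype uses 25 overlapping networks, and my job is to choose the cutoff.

A cutoff is useless if good scans already disagree. At 25 modes they may, probably because lumping different signals together invents edges. I'll try stochastic PROFUMO at 100–150, which preserves whole networks while giving their subcomponents overlapping modes. An archive this size should then yield sparser, far more similar matrices, even from short recordings. I must count what survives, because classic PROFUMO can prune down to about 40 modes and upgrading may not cure that. Better screening doesn't automatically follow, so I'll check that known bad scans still stand out.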